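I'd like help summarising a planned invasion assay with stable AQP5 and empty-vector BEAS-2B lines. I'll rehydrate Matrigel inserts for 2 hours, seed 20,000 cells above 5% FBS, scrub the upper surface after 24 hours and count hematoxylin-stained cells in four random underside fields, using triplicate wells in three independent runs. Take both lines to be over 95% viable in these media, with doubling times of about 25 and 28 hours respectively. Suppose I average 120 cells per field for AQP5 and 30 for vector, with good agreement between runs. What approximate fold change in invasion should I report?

The raw ratio is 120 divided by 30, or four, so I want to know whether anything besides invasion could supply much of that difference.

My first thought is proliferation, because the AQP5 cells divide a little faster and a daughter cell on the underside counts just like one that crossed. Over 24 hours, a 25-hour doubling time gives about a 1.95-fold increase, while a 28-hour doubling time gives about 1.81-fold. That is an advantage of only 7%, even if both lines grow at full speed from the moment of seeding. Dividing it out takes the ratio from 4.0 to about 3.7. For growth to explain the whole result, the AQP5 cells would need two extra doublings within a day, which these rates rule out. With both lines above 95% viable, differential survival has little to add either.

I also wonder whether the count reflects better penetration of Matrigel or simply greater motility towards serum. AQP5 could plausibly affect either, and both would put more cells beneath the membrane. That matters if I want to claim a specific effect on matrix degradation, for which I would start by comparing uncoated inserts. It doesn't alter the fold change in this assay, where invasion ordinarily includes both moving and getting through the matrix.

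So I would report an approximately fourfold increase in Matrigel invasion for AQP5-expressing BEAS-2B cells relative to empty vector, based on 120 versus 30 cells per field at 24 hours across three independent runs. I might add that the difference in growth rate would account for only about 7%, leaving roughly 3.7-fold and the same conclusion.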